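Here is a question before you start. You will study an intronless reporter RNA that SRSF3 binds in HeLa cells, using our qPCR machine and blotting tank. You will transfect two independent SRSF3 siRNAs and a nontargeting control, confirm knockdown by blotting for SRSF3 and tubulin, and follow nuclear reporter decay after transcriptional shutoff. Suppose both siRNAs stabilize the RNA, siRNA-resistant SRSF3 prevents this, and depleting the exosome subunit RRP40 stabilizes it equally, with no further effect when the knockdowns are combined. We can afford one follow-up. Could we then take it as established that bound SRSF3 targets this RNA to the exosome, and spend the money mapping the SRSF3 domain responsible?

Those results would settle several things for you. Two siRNAs and a resistant rescue make off-target effects very unlikely, and stabilization after RRP40 depletion implicates the exosome. The lack of an additive effect would fit a shared pathway, provided your time course could still resolve a longer half-life. SRSF3 also promotes export, so its loss could slow disappearance from the nucleus without changing decay, but blocking export and degradation independently should give additive effects, which you would not have seen.

The harder step is from a shared pathway to SRSF3 acting on the RNA it binds. That inference works when a knockdown removes one component and leaves the rest of the machinery intact. SRSF3, however, controls the splicing, polyadenylation and export of many transcripts, and siRNA depletion takes days. If one of those transcripts encodes an exosome subunit, MTR4 or a targeting adaptor, losing SRSF3 could weaken nuclear decay generally. Both siRNAs would then stabilize your reporter, resistant SRSF3 would rescue it, and RRP40 depletion would add nothing because the pathway was already disabled. Every result would look the same, and blots for SRSF3 and tubulin would not reveal the difference. Binding offers little reassurance, since SRSF3 binds a great many RNAs.

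Domain mapping would not separate these explanations either. SRSF3 consists essentially of an RNA recognition motif and an RS domain, and its ordinary processing functions need both. You could get a clean map of what it takes to maintain the decay machinery and mistake it for a recruitment domain.

The risk of an indirect effect is therefore too substantial to call targeting established. Spend the follow-up on a reporter with its SRSF3 sites mutated, confirming loss of binding by immunoprecipitation and qPCR, and compare its decay with the original's, with and without SRSF3 knockdown. Direct targeting predicts a mutant that is stable in control cells and gains nothing from knockdown. If it still decays in an SRSF3-dependent way, the effect is probably indirect.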